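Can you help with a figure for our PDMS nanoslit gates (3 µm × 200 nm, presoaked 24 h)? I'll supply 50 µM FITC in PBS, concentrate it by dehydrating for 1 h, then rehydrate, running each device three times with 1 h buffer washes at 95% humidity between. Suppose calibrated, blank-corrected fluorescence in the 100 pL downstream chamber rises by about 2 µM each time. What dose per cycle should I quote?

The slit holds only 0.6 fL per micrometre of length, so the dye gathered there during dehydration could reach roughly millimolar levels, and some might aggregate or precipitate. To affect your dose, though, that material would have to survive rehydration and washing. FITC is charged and reasonably soluble at the pH of PBS, any deposit is at most 200 nm thick, and dissolved dye diffuses 100 µm in tens of seconds, so an hour in buffer is ample. Progressive clogging would also make successive rises smaller, while accumulating carryover would tend to enlarge them, and your three rises are the same.

The dose is therefore the concentration rise multiplied by the chamber volume: 2 × 10⁻⁶ mol/L × 1 × 10⁻¹⁰ L = 2 × 10⁻¹⁶ mol. Quote about 0.2 fmol per cycle, equivalent to roughly 80 fg of FITC or 1.2 × 10⁸ molecules. In the figure, plot the dose for cycles one to three, with the mean and standard deviation across devices.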